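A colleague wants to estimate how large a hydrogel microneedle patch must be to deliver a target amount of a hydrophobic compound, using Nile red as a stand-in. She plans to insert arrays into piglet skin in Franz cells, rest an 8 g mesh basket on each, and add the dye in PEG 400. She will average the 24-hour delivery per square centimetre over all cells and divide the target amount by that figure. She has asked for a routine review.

That average could oversize the patch. Loose baskets under PEG 400 can leave some arrays displaced, unswollen and delivering nothing. I suspect the needles escape before swelling. She should pilot several baskets beside several rigid open grids, each clamped over a 0.5 mm spacer ring, which keeps most arrays seated. Insertion should be identical, and every cell should be checked afterwards for embedded needles. Zeros from loose arrays do not belong in the area calculation. I recommend keeping the baskets if all hold, and otherwise changing to grids if they hold more dependably.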